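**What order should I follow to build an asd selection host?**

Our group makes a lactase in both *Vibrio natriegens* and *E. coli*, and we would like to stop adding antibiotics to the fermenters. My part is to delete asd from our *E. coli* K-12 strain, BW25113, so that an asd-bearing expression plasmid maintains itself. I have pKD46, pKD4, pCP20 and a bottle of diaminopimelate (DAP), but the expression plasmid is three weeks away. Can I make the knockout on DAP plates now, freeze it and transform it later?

Yes, that order will work for your strain.

The order matters when a host cannot be rescued by DAP in the medium. That appears to be true of *V. natriegens*, possibly because it imports DAP poorly, so there you would supply a complementing gene before removing the last chromosomal asd. You are editing *E. coli* K-12, however, where DAP rescue is well established. You have no reason to wait for the plasmid.

1. Amplify the kanamycin cassette from pKD4 with primers carrying about 50 bases of homology to either side of asd. Treat the product with DpnI and purify it.
2. Grow BW25113 carrying pKD46 at 30 °C with ampicillin, induce the recombinase with arabinose, and prepare electrocompetent cells.
3. Electroporate the cassette and recover the cells in SOC containing 0.1 g/L DAP. From here on, include DAP in every broth and plate except your negative controls. This is the most important detail, because mutants growing without it cannot build their cell wall and will lyse.
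4. Select at 37 °C on LB with DAP and kanamycin. LB supplies the lysine, threonine and methionine whose synthesis also depends on Asd.
5. Purify several colonies, check them by PCR from outside the homology regions, and sequence the junctions. Confirm that they grow on LB only when DAP is added and that they have lost ampicillin resistance.
6. Introduce pCP20 at 30 °C to remove the cassette, then cure it at 42 °C. Check that the resistance markers are gone, and freeze the strain in glycerol medium with DAP.
7. When the expression plasmid arrives, transform it in, recover with DAP, wash the cells and select on plain LB.

Finally, check plasmid retention and lactase output over as many generations as your fermentation takes.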